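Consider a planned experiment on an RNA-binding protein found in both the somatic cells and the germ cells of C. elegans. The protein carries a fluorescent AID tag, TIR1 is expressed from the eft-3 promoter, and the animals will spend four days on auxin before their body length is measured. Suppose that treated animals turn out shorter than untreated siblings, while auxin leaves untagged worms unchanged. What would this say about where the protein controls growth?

The four-day exposure matters, because with prolonged auxin this nominally somatic driver can also deplete germline protein. Write the length change as f(S, G), where S and G are the fractions lost from soma and germ line. Somatic action follows if f(S, 0) is nonzero, but the experiment supplies only f(S, G), with G unknown. Results differ between labs, so measure it: G = 1 − treated/reference, using background-subtracted germ-cell fluorescence and age-matched tagged worms lacking TIR1 as the reference. Include untreated worms and confirm somatic loss. If G is measurably near zero, conclude somatic action. Otherwise, leave the tissue unassigned.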